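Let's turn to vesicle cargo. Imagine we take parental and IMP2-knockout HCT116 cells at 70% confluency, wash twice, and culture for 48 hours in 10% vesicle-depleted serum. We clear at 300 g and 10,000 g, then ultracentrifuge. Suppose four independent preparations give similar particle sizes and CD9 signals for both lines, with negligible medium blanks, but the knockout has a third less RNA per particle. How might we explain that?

Let's follow the RNA from cell to tube. Inside the cell, it can be retained, degraded or packaged. IMP2 binds and stabilises many transcripts, so losing it could reduce both the RNA available for packaging and its delivery into vesicles.

Next come 48 hours in medium, where dying cells could add RNA-rich debris. To explain our result, that debris would have to supply about a third of the parental pellet's RNA, with little in the knockout. But we still have 10% serum, which HCT116 cells generally tolerate well after vesicle depletion, although they will be crowded by harvest. The 300 g spin then removes cells, and 10,000 g removes most apoptotic bodies and large fragments. Similar sizes and CD9 signals offer some further reassurance. If the knockout were the sicker line, debris would tend to raise its RNA. So death is an unlikely explanation, and viability at harvest is an easy check.

At the ultracentrifuge, we leave most soluble RNA behind but collect some RNA-protein complexes along with the vesicles. These could add RNA without being counted as particles. Our blanks rule out much contribution from serum, though not from the cells. Again, we would need a large, line-specific excess that survives serum nucleases. Nothing here points to that, but protease followed by RNase, with and without detergent, would establish how much RNA is enclosed.

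Finally, we divide by particle count, so simply having fewer cells or fewer vesicles cancels out, and similar sizes argue against smaller containers.

Our likeliest explanation is therefore that knockout cells release broadly similar vesicles carrying less RNA on average. IMP2 may escort RNA into them directly, or maintain the cellular pool from which they are loaded. We can separate those by comparing IMP2 target RNAs in cells and vesicles, looking for IMP2 in protected vesicle fractions, and testing whether re-expression restores the missing third.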